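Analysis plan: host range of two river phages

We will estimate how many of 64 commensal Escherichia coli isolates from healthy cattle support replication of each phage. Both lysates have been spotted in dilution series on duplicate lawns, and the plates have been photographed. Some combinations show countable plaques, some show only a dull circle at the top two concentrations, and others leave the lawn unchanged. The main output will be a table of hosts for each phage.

Each pair will first be recorded as plaques, zone only, or no effect. Efficiency of plating will be calculated only from countable plaques.

Zone-only pairs will remain undetermined until tested in liquid. Scoring them negative would miss phages that reproduce without spreading visibly through a lawn, while scoring them positive would include non-productive effects such as lysis from without.

Exponential-phase cultures will receive about 0.1 phage per cell and be shaken at 37 °C. Samples taken at the start and at 24 hours will be cleared of cells and titrated on the propagation strain. Controls will comprise phage without cells, phage with its propagation strain, and uninfected isolate. We will run at least two independent experiments in duplicate.

The outcome will be log10(final titre / starting titre). A reproducible rise exceeding both titration error and any cell-free change will count as amplification, and borderline pairs will be repeated. Amplifying pairs will enter the host table with the assay identified. The others will be listed as "no amplification detected under these conditions".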